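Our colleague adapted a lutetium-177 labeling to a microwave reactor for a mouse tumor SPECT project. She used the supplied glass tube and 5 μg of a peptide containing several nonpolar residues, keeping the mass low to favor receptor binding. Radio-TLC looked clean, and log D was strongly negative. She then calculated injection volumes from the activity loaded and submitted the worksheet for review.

Use a silanized tube, try modestly more peptide, and base the doses on measured recovery. Untreated glass may hold over four fifths of this tracer, unseen by TLC, because nonpolar regions can stick despite a negative log D. That figure is tentative, so compare 5, 15 and 30 μg against the original preparation, counting both liquid and drained tube. Recovery equals decay-corrected activity withdrawn divided by activity loaded. Settle the mass by biodistribution, since tumors can take up more tracer with some carrier than with almost none.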